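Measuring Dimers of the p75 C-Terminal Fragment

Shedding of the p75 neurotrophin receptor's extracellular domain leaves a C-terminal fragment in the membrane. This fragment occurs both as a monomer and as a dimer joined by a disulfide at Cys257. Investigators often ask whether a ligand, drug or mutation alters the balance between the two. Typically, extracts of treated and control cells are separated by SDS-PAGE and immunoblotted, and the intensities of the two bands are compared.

A ratio taken from a routine reductant-free blot can exaggerate dimerization. Under these conditions the fragment may form a heavy smear and yield little monomer, probably because it is retained in large aggregates. Standard reducing buffer, with 5% β-mercaptoethanol, risks the opposite error by breaking the dimer. An intermediate concentration works because the transmembrane linkage survives enough reductant to disperse the smear.

1. Prepare cold lysates containing protease inhibitors and 10 mM iodoacetamide. Alkylation restricts disulfide formation after lysis but does not ensure a clean lane.
2. **Use SDS sample buffer with 1% β-mercaptoethanol (about 140 mM) throughout the comparison.** This is the decisive step. Equimolar DTT is unsuitable, as 20 mM can already reduce the purified dimer.
3. Standardize heating and time in buffer, both of which influence the extent of reduction.
4. Detect with an antibody against the intracellular domain. The monomer migrates at roughly 25–30 kDa and the dimer at roughly 50 kDa.
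5. On first use, examine one extract at 0%, 1% and 5%, with vacant lanes between them to allow for diffusion. Decrease the concentration from 1% if dimer is lost, and increase it modestly if smearing continues.
6. Verify that the dimer disappears on complete reduction and is missing from a C257A mutant.

A weak dimer band may also mean that the fragment is scarce. Inhibiting γ-secretase with 10 µM compound E for 16 hours builds up dimers for a positive control, although it perturbs the cells' biology. Noncovalent oligomers are detected only after cross-linking, for instance by treating intact cells with BS3.

The resulting ratios compare identically prepared samples and do not give absolute cellular proportions. Always state the reductant concentration, because the label "nonreducing" is ambiguous. The 1% recommendation derives from one laboratory, with no reported titration, and aggregation has not been proven. With other proteins, explore low reductant only when reductant-free samples smear, since more accessible disulfides may break at 1%.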